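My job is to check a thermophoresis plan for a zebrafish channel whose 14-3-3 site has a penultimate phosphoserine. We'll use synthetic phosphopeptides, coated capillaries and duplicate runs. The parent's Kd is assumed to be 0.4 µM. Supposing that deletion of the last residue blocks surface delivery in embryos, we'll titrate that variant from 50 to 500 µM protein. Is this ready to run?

That range converts the size of a whole-system defect into the size of one molecular defect. But an alteration can disturb shared supports, making its intended target seem too important. Network modellers see this when scrambling learned connections ruins performance, probably partly because it also upsets each neuron's inhibition.

For me, the extra casualty could be phosphorylation, since kinases also read neighbouring residues. My peptide won't have that problem, and could be nearly saturated in every capillary. I might mistake the flat trace for no binding.

The mammalian precedent is a deletion that looks null in cells and is poorly phosphorylated, yet weakens the phosphopeptide only 3- to 23-fold, leaving it ahead of a functional native relative. I can't assume identical numbers in fish, but scaling suggests 1 to 10 µM. I'll change the series to 1 nM through 100 µM, refine around the fit, and check embryo phosphorylation independently on phosphate-affinity gels.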